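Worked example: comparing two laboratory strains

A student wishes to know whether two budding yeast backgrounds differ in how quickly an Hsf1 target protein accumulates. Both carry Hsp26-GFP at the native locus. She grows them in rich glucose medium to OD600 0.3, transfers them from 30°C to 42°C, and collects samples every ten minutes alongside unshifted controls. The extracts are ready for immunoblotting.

Most people would simply blot for GFP and compare the curves, and here that is correct. Normalize each band to actin, divide by the corresponding unshifted value, and plot replicate time courses.

A synthetic heat shock element reporter becomes a necessary partner when the question extends to stresses such as peroxide, which Hsp26-GFP can miss despite responding well to heat. This student applies only heat to exponentially growing cells, so her fusion should suffice. Because laboratories do not all find the same reporter behavior, she should confirm measurable induction in each background.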